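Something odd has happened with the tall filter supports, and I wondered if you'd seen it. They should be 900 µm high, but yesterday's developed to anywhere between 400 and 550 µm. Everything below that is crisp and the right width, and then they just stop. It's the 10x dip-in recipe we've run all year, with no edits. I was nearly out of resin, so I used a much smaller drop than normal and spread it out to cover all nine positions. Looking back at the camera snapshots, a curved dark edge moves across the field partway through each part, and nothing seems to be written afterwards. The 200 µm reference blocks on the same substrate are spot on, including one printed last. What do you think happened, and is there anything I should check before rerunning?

The drop was almost certainly too small. As the objective withdrew to write higher layers, the resin bridge narrowed and air entered the beam path. The dark edge was the meniscus, and the short blocks finished before it could intrude. The good final block also argues against laser drift.

Before rerunning:

- Inspect the lens for cured resin and clean it as the manufacturer recommends.
- Use your normal volume as one unspread, bubble-free drop. If resin is short, print fewer supports close together.
- With the laser off, move to the 900 µm writing height at the outermost positions and wait a minute to check that the lens stays immersed.

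Then watch one support print to completion. If the edge returns despite ample resin, look for a bubble trapped on the lens and re-dip.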